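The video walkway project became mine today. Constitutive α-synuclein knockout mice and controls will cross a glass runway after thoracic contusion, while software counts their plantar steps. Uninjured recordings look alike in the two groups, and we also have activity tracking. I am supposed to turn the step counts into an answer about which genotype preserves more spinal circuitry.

A camera cannot distinguish lost circuits from underdriven ones. These knockouts can trail by roughly two Basso Mouse Scale points with ordinary activity and more surviving axons. I will therefore film and score both genotypes on days 7 and 14, before and 15 minutes after intraperitoneal SKF-81297 at 1 mg/kg. This D1/D5 agonist bypasses dopamine release. If only knockouts briefly step better, without moving more, weak drive becomes the likely explanation. Support for this test is slim, so I want vehicle controls, with histology deciding what was preserved.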